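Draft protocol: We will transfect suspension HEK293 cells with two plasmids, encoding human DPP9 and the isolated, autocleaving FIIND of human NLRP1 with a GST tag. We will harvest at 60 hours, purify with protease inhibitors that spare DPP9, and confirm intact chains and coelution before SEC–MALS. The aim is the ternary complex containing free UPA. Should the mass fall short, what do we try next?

Comments: Degradation is an unlikely explanation if the chains are intact, as you will have confirmed.

Having the ingredients together is being taken as proof of a finished product. When more steps intervene, that inflates the apparent yield. Bacillus spores can retain a plasmid's resistance marker yet, for unknown reasons, lack its fluorescent label. Coelution could similarly hide a missing UPA, sending you off to optimise buffers in vain.

In insect cells, cleaved FIIND can stay assembled and release too little UPA. Its weak complex with DPP9 then dissociates during SEC–MALS. Labs report mixed results, and in your host this remains a suspicion to test.

1. Add a plasmid encoding SUMO fused directly to UPA residue 1213, and confirm that the cells remove SUMO.
2. Purify in parallel with the two-plasmid version.
3. Run both on SEC–MALS at 0.5–1 mg/ml. If UPA was limiting, the original should give 190–200 kDa, and the new preparation a leading peak near 250–265 kDa.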